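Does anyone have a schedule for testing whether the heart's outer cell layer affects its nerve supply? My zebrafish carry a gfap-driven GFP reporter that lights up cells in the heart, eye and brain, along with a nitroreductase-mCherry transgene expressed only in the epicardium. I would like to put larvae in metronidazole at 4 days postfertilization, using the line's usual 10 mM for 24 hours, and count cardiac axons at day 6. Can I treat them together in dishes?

Yes, treat them in dishes. Metronidazole becomes a cell-killing product where nitroreductase is present, so a bath is as selective as the enzyme's expression. That is a problem when a promoter such as gfap puts the enzyme in both the heart and the central nervous system, because a cardiac phenotype could then come from losing either population. In your fish, gfap drives only GFP, which does not activate the drug. The enzyme is confined to the epicardium, so that is the tissue you ablate however widely the drug spreads.

Here is the schedule.

1. Sort mCherry-positive larvae and assign siblings at random to drug and vehicle dishes at equal density. Set aside mCherry-negative siblings for the usual drug-only control.
2. Make fresh 10 mM metronidazole in embryo medium and protect it from light. If your recipe includes DMSO, put the same amount in the vehicle medium.
3. At 4 days postfertilization, replace the medium in each dish with the appropriate solution. Cover all the dishes and leave them at your normal rearing temperature for 24 hours.
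4. On day 5, rinse the larvae through several changes of fresh medium and return them to the incubator.
5. On day 6, image the hearts with identical settings across groups to record the loss of epicardial mCherry.
6. Fix the larvae, stain with an axonal marker such as acetylated tubulin, and collect stacks through each heart. Count axons in coded images, using the same anatomical boundaries throughout.

Compare the treated carriers with the vehicle and drug-only groups, and report a difference specific to the treated carriers as the effect of epicardial ablation. Start your normal bath on day 4.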